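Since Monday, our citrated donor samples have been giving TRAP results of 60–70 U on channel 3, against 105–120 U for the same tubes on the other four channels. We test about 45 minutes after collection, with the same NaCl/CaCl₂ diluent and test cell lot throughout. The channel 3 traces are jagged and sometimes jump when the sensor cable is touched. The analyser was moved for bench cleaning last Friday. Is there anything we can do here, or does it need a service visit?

This is most likely a loose or damaged sensor cable on channel 3, disturbed during Friday's move, and you may well be able to fix it yourselves. Normal results from the same tubes elsewhere clear the samples and reagents.

With the analyser off, reseat the cable, check that it isn't pinched, and inspect both ends for bent contacts or residue. Clean any dirty contacts as the manual directs and let them dry fully, since cleaning fluid could also cause this. Then run the electronic control while gently moving the cable, because an intermittent fault can pass when undisturbed.

If it still jumps, swap the cable with one from a good channel, provided yours are user removable, and run one sample on both with fresh, fully seated test cells. If the fault follows the cable, order a replacement. If it stays on channel 3, the socket or internal electronics need a service visit. Book one too if the trace becomes smooth but stays low, which could mean a stirring or heating fault. Sending the traces and swap results will help the engineer.

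Meanwhile, carry on with the other four channels. Return channel 3 to use once it passes the control and gives smooth traces within about 10% of the others on two or three samples. Exclude its results since the move, and repeat those donors on fresh blood where needed.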